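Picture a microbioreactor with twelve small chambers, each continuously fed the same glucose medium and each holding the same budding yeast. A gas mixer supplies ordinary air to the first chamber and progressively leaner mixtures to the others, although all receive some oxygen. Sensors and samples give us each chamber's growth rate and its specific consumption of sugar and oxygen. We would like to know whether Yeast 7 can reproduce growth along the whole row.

Your instinct will be to fix both uptakes and maximize growth. Do fix them, using negative values on r_1714 for glucose and r_1992 for oxygen. But also set the bounds of r_1117 to (0, 0), in all twelve chambers.

Why? That reaction transports aspartate across the mitochondrial membrane in a way that has no known literature support. The optimizer builds a loop around it, probably gaining energy without respiration. Where cells have ample oxygen for their sugar, you hardly notice. At the lean end of our row, the model grows too fast.

You can see this for yourselves by solving with the reaction open and then closed. Plot predicted minus measured growth against the glucose-to-oxygen uptake ratio, and watch whether the right-hand end comes down.

Suppose some excess stays there. Take the worst chamber, pin growth at its optimum and minimize the sum of absolute fluxes. Follow any internal fluxes that dwarf substrate uptake, and check those reactions against their proteins' known functions. ATP maintenance comes last, because raising it leaves the loop intact and drags down your good predictions.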